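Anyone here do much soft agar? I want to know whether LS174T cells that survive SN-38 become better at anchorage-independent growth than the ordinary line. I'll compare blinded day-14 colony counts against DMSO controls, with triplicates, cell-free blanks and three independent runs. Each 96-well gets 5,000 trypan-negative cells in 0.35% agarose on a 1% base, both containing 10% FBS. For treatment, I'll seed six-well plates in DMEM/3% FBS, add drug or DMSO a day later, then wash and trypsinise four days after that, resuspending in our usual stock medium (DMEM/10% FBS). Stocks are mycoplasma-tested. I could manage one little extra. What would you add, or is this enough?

Your agarose and 10% FBS are the same for both arms, and the blanks cover specks that might pass for colonies. Washing, trypsinising and diluting should leave little free SN-38. Trypsin can leave clumps, especially with a mucinous line like LS174T, but ordinary care in making a single-cell suspension deals with that.

What does trypan blue let through? Arrested and senescent cells exclude it, so some of your 5,000 survivors may never divide. That could lower their colony count, but it is a real property of the surviving population, and it would not manufacture an increase.

DMSO is matched between arms, as is the 3% FBS. But what else does that serum level do? It takes cells accustomed to 10% and holds them for five days with reduced growth and survival factors. The vehicle cells will probably keep dividing, crowding the well and exhausting that thinner medium, while the drug-treated cells stay sparse. Your controls could therefore enter the agarose in poorer condition than the ordinary line. Low serum could also select for hardier cells and push the baseline upwards. Resuspending in 10% FBS restores the supply without necessarily erasing either history.

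Does that matter to your question? Suppose survivors make twice as many colonies as the DMSO cells. They might have gained ability, or they might merely have retained it while the controls lost half of theirs. Triplicates, blinding and three runs would reproduce either result faithfully. The vehicle arm tells you the effect of SN-38 under your treatment conditions, but nothing on the plate represents the line as you normally grow it.

I would spend the extra on untreated, subconfluent cells kept in DMEM/10% FBS, harvested alongside the others and plated at 5,000 viable cells in triplicate in each run. If survivors beat both these and the DMSO cells, you have support for improved anchorage-independent growth. If they beat only the DMSO cells, report an advantage over the low-serum control, with no demonstrated gain over the ordinary line.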